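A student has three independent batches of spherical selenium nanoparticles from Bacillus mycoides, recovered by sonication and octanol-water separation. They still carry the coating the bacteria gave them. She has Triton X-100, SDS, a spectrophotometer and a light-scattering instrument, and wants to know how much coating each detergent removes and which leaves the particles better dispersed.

Start with what produces each signal. A chemical assay reflects the amount of cap left, whereas light scattering reflects diffusion, which slows when particles cluster. Amount would predict clustering if all cap molecules stabilized equally. However, Triton may disturb a stabilizing inner layer, while SDS may remove loose material and stay behind as a charged stabilizer.

That mechanism is unproven, but it would explain why Triton removes less of the lipid-rich cap yet can cause more aggregation. SDS outcomes range from no significant diameter change to stepwise growth with cap loss, even within one strain, for unknown reasons. Since neither signal determines the other, she needs both.

1. Divide each batch into untreated, 2% Triton (27°C, 20 minutes) and 10% SDS portions, boiling the SDS portions for 0, 10 or 30 minutes. Wash all twice with water and measure in triplicate.
2. Detached material is no longer cap, so pellet, resuspend and assay supernatants separately.
3. Stripping misses tightly bound carbohydrate, so run phenol-sulfuric acid directly on particles at 490 nm. Selenium interferes, so match each sample's background by adding chemically made selenium nanoparticles to the sugar standards.
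4. For protein, spot particles on filter paper, rinse in methanol, stain with Coomassie, destain and read eluted dye at 595 nm against albumin.
5. Extract lipid with 2:1 chloroform:methanol and run sulfo-phospho-vanillin at 540 nm against oleic acid. This misses saturated fatty acids.
6. Recovery varies, so express amounts per milligram of dry particles. With untreated amount U and treated amount T, the fraction removed is (U − T)/U = 1 − T/U.
7. Measure diameter, polydispersity and zeta potential in water. High polydispersity makes diameters unreliable, so inspect several electron microscopy fields for clusters.

Results across laboratories are mixed, so she must confirm the ranking and its magnitude on her own batches.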